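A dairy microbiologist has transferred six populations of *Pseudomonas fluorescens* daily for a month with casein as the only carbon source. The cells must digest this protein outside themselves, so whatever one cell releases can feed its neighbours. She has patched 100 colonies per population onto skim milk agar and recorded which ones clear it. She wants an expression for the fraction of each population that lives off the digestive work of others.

Start from how casein becomes food. In *P. aeruginosa*, LasB cuts it into peptides, which a secreted aminopeptidase trims further. Growth needs both, but halos mainly report LasB. Mutants lacking RpoS therefore clear milk while exploiting their neighbours' aminopeptidase.

Let L be the fraction of halo-negative cheaters and H the fraction of halo-positive ones. Then:

Total cheater frequency = L + H.

Milk measures only L, however many colonies are scored, and H can reach about a quarter in *P. aeruginosa*.

Estimating H requires a second phenotype. Patch every isolate onto ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG) as sole nitrogen source. *P. aeruginosa* rpoS mutants generally show marginal or no growth after 24 hours. Provisionally:

H = halo-positive, NAG-negative colonies / all colonies tested.

This proxy has an unknown mechanism and support only from strain PAO1. For *P. fluorescens*, first check that it separates the ancestor from an rpoS mutant at their usual temperature. Then test representatives of every class, including apparent cooperators, on casein. Cheaters grow poorly alone but outgrow a cooperator when rare.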